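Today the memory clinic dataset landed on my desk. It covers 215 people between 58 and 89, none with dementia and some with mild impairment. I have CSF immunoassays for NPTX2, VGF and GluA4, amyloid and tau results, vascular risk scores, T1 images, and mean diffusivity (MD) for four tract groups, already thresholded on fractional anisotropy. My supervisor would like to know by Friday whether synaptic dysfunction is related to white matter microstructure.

Ventricles vary severalfold in volume at these ages, and they may affect both sides of my regression. Someone with large ones could show lower concentrations through dilution and higher MD through CSF sharing voxels with white matter. That yields a negative slope, exactly what my supervisor expects, so the sign alone will tell me little.

Am I already covered? The threshold removes voxels that are mostly fluid but lets mildly contaminated ones through. Amyloid, tau, vascular risk and white matter volume don't measure the ventricles, so a result could withstand all of them and still depend on ventricular size.

My first task is therefore to segment the T1 images for total ventricular and intracranial volume. I'll predict ventricular volume from intracranial volume by linear regression and scale the residual to unit standard deviation. That is V. I want scatterplots of it against all three proteins and all four MD measures.

I'll then fix the sample to people with complete data and fit two models:

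A: MD ~ protein + age + sex + amyloid + tau + vascular risk.

B: The same model, plus V.

That makes twelve pairs, with correction for multiple testing. I won't assume that any protein is safe because another is. My table will give the protein coefficients βA and βB, their confidence intervals, and 1 − βB/βA. I care more about how far the coefficient moves than whether p crosses 0.05. Afterward I'll repeat the table for cognitively normal participants only.

On Friday, steady coefficients get described as independent of ventricular size, and sharply reduced ones as not separable from ventricular enlargement. I can't call the latter spurious, because V carries real neurodegeneration as well. The case for these mechanisms is still thin, and eroded masks and reference-protein normalization would be my next probes. If segmentation fails altogether, I'll list dilution and partial volume as explanations I haven't tested.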